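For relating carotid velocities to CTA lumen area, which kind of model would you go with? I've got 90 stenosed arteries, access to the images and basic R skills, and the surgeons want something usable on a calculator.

I'd use linear regression of log minimum lumen area on log peak systolic velocity (PSV), and test lesion length as a second predictor, assuming the surgeons want to estimate area from ultrasound. Velocity varies roughly inversely with area at a given flow, so logs should straighten the relationship and even out the scatter.

In R, use fit <- lm(log(area) ~ log(psv), data = d). The calculator formula is then area = A × PSV^b, where A is exp(intercept) and b is the slope, which will be negative. This estimates the median area for that velocity.

In native internal carotid stenoses of at least 50%, velocity may track length divided by area, so PSV alone can make long lesions look too tight. This may not hold everywhere, or below about 7 mm, so add + log(len) and keep it only if cross-validated error falls. The formula becomes area = A × PSV^b × length^c, where c is the length coefficient. If the surgeons will use duplex lengths, check those against CTA first.

Before fitting, use the images to standardise your measurements. Measure the smallest lumen perpendicular to the centreline and the total length of the narrowing, with consistent window settings and blind to the velocities. Have a second reader repeat about 20. Exclude stents and jets hidden by calcium, and handle near occlusions separately, because velocity can fall in the tightest lesions.

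Plot the residuals, including against length, then check prediction error with tenfold cross-validation. If some patients contribute both arteries, keep each pair in the same fold and use a patient random intercept for the final fit.

There are a few good alternatives:

- Add log end diastolic velocity or the ICA/CCA ratio if it clearly reduces cross-validated error. I'd stop at two or three predictors, since the velocity measures overlap heavily.

- Use a natural spline with three degrees of freedom if the residuals curve, and give the surgeons a lookup chart.

- Choose logistic regression if their real question is whether stenosis reaches 70%. You'll need NASCET diameter measurements, and probably just one or two predictors.

Give them a 95% prediction interval alongside each estimate, using exp(predict(fit, newdata, interval = "prediction")). On a calculator, that is roughly the estimate multiplied and divided by exp(2 × residual SD), so a residual SD of 0.35 means half to double. Print the units and valid input ranges beside the formula, and test it on new patients before it guides surgery.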